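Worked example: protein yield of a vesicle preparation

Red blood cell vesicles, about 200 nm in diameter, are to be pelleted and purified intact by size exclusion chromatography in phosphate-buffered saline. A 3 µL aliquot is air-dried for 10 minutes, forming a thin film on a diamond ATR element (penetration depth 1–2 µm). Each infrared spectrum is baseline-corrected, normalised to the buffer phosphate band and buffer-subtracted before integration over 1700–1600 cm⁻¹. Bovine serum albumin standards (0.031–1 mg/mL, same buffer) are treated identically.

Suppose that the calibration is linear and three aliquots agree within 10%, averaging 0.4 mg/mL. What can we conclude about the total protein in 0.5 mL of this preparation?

I'll follow the protein from the start. Pelleting leaves some vesicles behind, and the column loses some more while removing free haemoglobin. Those losses reduce recovery, but they don't bias a measurement of what is in the final preparation. My 3 µL aliquot then puts about 1.2 µg of protein on the crystal, together with roughly 30 µg of buffer salts. Only water leaves, and both membrane and enclosed proteins absorb infrared light without needing lysis.

Could albumin gather on the diamond while vesicle protein stays farther away? An adsorbed monolayer over a few square millimetres holds roughly 10 ng, about 1% of the protein present. Even allowing for stronger sampling near the surface, that is too little to change the answer much. Drying brings everything else down too, and a 200 nm vesicle is small compared with the penetration depth, so its contents are not hidden.

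The film may be uneven, with some parts too thick to be sampled fully. However, samples and standards are both mostly the same salt, and phosphate normalisation corrects for how much film is seen. A large bias would require vesicles and albumin to segregate very differently from phosphate, which I have little reason to expect in such similar, quickly dried films.

Finally, I ask what else enters the integral. Lipid ester carbonyls absorb near 1740 cm⁻¹, outside the window. Sphingomyelin does contribute, but it has one amide per roughly 750 Da, against one per 110 Da for protein. In protein-rich red cell vesicles, I estimate that adds only a few percent.

I therefore conclude that the preparation contains about 0.4 mg/mL × 0.5 mL = 0.2 mg, or 200 µg, of total protein, expressed as albumin equivalents and including both membrane and internal protein.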